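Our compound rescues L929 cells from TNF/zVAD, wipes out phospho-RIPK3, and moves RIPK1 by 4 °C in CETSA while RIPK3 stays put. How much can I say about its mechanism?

You can say that it engages RIPK1 and blocks necroptosis at or upstream of RIPK3 phosphorylation, consistent with RIPK1 inhibition. You can't yet claim selectivity, because even the standard inhibitor GSK′872 binds RIPK3 without detectably shifting it in CETSA, and inhibiting either kinase removes phospho-RIPK3.

Three experiments would strengthen the claim:

1. Measure IC50s against both purified kinases, ideally mouse, to establish direct inhibition and selectivity. Trust a RIPK3 negative only if 1 µM GSK′872 inhibits in the same assay.

2. Blot for RIPK1 pS166 alongside Nec-1s and GSK′872 controls. Its loss supports RIPK1 inhibition in cells.

3. Trigger death independently of RIPK1, for example with dimerizable RIPK3. If GSK′872 rescues and yours doesn't, meaningful RIPK3 inhibition is unlikely.

I'd do the blot first, since your existing lysates may suffice. Check rescue in HT-29s too, as RIPK1 inhibitors can be strongly species dependent.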